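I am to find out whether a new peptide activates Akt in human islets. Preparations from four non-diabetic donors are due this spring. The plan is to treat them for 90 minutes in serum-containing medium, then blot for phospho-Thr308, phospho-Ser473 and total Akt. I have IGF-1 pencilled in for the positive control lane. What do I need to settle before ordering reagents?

I need to settle that control lane. Under these conditions IGF-1 alone can leave both sites near baseline, while IGF-1 plus the insulin sensitizer MSDC-0160 raises both. With only IGF-1, I could mistake a sound blot for a failed one. Results differ between labs, so I must check this in my own islets.

The cause is unknown. Chronic mTOR/S6K1 feedback might block the signal, or serum and the islets' own insulin might mask it. A rescue won't prove feedback, since MSDC-0160 also activates AMPK and binds a mitochondrial target.

I'll recover the islets overnight at 37°C in CMRL-1066 with 10% serum and 5.6 mM glucose. Each condition then gets 150 islets in 1 mL of serum-containing medium with 5 mM glucose. The essential comparison is vehicle, IGF-1, MSDC-0160 and both together, for 90 minutes. I'll pilot the doses and choose by the rise at both Akt sites, rather than by a fall in phospho-S6. Lithium stays out, as it blocks the Ser473 rise in 24-hour cultures.

After sonicating in lysis buffer with phosphatase and protease inhibitors, I'll divide each phospho-Akt signal by total Akt and compare conditions within each of the four donors. I'll also confirm that pretreatment with LY294002 abolishes the rise, which shows dependence on PI3K without testing mTOR's role. A brief IGF-1 pulse after serum starvation is worth trying too, with its own vehicle, to see whether the ligand works alone that way.

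If IGF-1 alone reproducibly raises phospho-Akt, I'll use it under the conditions where it does. If only the pair works, the pair goes in my control lane. If neither works, I'll check the ligand and blot in cells known to respond before judging the peptide. MSDC-0160 and LY294002 go on the order today.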